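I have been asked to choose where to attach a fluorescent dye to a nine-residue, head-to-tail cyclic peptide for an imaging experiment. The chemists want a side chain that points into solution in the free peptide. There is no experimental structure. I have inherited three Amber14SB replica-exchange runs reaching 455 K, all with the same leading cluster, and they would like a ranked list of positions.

My ranking depends on the backbone, since a wrong fold can turn a sheltered side chain outward. Three matching runs do not settle it. Escape from a basin may need neighboring ψ angles to turn together, and all three could have failed at that barrier.

I will look for reversible ψ transitions first. Then I will separately raise the ceiling, switch samplers and put Amber96 ψ terms into Amber14SB. If extra heat alone shrinks the cluster at 300 K, I should suspect trapping.

For the structure itself I will pool protocols, since their false folds tend to differ while the native one recurs. I need Amber96 and Amber14SB in generalized Born solvent, each with replica exchange (eight replicas, 1 μs each) and simulated tempering (10 μs, 300–500 K). After dropping the first 10%, I will combine equal numbers of 300 K frames, align backbones, retain principal components covering 80% of the variance and cluster with HDBSCAN.

I will rank side-chain exposure on the largest cluster's centroid. Support for this approach comes mostly from rigid rings, so I will request an NMR check.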